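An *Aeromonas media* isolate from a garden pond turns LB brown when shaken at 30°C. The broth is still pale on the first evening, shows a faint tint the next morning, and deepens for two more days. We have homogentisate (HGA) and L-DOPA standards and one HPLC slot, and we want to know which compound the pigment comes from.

Start from the balance: free HGA = HGA released − HGA lost. HGA probably oxidizes quickly, and its products then polymerize slowly into pigment. Colour therefore records HGA that has already been consumed, and it can keep rising with almost none left.

It follows that the darkest broth, or even the fastest darkening, is a poor guide. Collect at the first visible tint, here that morning, then remove the cells, acidify and freeze. Half a day earlier or later may leave little signal. The exact peak is uncertain, so repeat with earlier sampling if HGA is absent.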